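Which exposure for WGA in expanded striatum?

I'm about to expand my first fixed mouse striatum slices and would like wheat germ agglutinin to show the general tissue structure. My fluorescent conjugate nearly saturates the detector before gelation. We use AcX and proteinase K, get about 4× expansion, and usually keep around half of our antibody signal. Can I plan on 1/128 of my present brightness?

That could be far too optimistic. Brightness scales as R/64, where R is the fraction retained, and antibody values don't apply because WGA has few lysines for AcX to grab.

Start with biotinylated WGA instead. Wash, add acrylamide-modified streptavidin overnight so the pattern can join the gel independently, and wash again. Then anchor, gel, digest, rinse out the protease and stain with about 1 µM biotin-coupled dye. Wash and expand.

Not every lab sees the same thing, so test this against your conjugate and a WGA-free slice. Choose exposure from those gels.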